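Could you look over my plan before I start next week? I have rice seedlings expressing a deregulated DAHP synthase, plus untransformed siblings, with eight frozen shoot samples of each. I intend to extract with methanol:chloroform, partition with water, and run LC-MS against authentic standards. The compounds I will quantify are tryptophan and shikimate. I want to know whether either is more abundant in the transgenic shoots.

Your water partition is suitable. It causes trouble in plants like these when phenylalanine or arogenate is being measured, because accumulated arogenate turns into phenylalanine unless the extract is kept alkaline. You are quantifying tryptophan and shikimate, and that reaction neither makes nor consumes them, so there is no reason to add pH 10 buffer. Keep the samples cold, include your internal standard, and process both genotypes together. Confirm each peak against its standard's retention time, calculate the amounts per gram of fresh weight, and compare the groups as planned.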